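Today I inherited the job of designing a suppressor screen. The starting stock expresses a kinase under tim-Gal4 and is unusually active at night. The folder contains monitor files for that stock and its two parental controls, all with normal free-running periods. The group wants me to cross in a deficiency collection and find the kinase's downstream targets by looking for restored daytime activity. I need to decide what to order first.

An unrelated protein expressed with tim-Gal4 can move activity between day and night without disturbing period or rhythm strength. My files cannot exclude that, since neither parental control makes a driven protein. I could spend months mapping modifiers of a phenotype that has nothing to do with this kinase.

So I will first order UAS-lacZ, UAS-luciferase and a kinase-dead line, matched for background, copy number and preferably vector and site. Four driven genotypes, four outcrossed UAS lines and the outcrossed driver make nine. I'll monitor them together, about 32 flies apiece, over five days of light-dark and at least four of darkness.

For each condition, I'll examine mean day and night activity and compare each fly's (day − night)/(day + night) by ANOVA and Tukey's test. The screen goes ahead only if the kinase consistently separates from both unrelated proteins and its parental controls, with no explanation in the UAS-only lines. Hunting substrates also requires a difference from kinase-dead at similar protein levels. If lacZ and luciferase reproduce the shift, I'll advise against screening on this readout.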